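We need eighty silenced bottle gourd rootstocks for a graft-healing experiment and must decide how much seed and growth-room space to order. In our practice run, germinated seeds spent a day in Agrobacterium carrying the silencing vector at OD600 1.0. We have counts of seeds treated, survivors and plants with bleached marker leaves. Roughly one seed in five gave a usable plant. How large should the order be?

Seeds required equal 80/(s × f), where s is survival and f is the fraction of survivors that are usable and silenced. Your figures imply 400 germinated seeds, but f depends on bacterial density. During long soaks it often peaks well below 1.0, so dilution could shrink the order severalfold. Try a plain one-day soak at OD600 0.4. Because that optimum rests on limited evidence, run replicate batches from 0.2 to 1.0 in steps of 0.2, with matched empty-vector controls. Calculate the order from the largest s × f, allowing extra for failed germination.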